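Rankings go astray when contestants can gain points for something beside the point. Biologists comparing DNA carriers often count the cells that each makes fluorescent. A carrier with a brighter marker protein can appear to deliver better, probably because faint cells become visible above their natural glow. The count measures visibility along with delivery.

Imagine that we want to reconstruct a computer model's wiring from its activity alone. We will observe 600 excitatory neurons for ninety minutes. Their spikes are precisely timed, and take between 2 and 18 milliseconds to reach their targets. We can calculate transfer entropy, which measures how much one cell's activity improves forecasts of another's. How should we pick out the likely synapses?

Here, too, points are available for the wrong achievement. Excitation is our delivery, and the unearned brightness comes from successfully forecasting silence. Simulations indicate that, even among excitatory cells, many of the best scorers can be pairs in which one goes quiet after the other fires. Most are unconnected. Accepting them invents wiring, while raising the bar to exclude them sacrifices real synapses.

We cannot swap markers as the biologists can, but we can sort pairs by whether their correlation is positive or negative. With such varied travel times, looking at the wrong moment can make a real synapse seem negative. So first scan delays in steps of about one millisecond, find each pair's cross-correlation peak, and read the sign there. Keep only positive pairs as candidates. Scanning and sign filtering have not been tested together, so check against the model's wiring that they yield more connections with the same proportion correct.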